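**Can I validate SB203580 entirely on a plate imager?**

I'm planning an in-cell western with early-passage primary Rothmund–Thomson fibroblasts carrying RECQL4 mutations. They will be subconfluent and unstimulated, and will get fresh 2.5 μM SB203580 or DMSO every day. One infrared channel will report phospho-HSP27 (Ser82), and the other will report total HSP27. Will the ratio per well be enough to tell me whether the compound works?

**Best answer**

No, you will need a gel too. In cells like yours, that dose leaves phospho-HSP27 undiminished even though the activated band of MK2, the kinase between p38 and HSP27, disappears. Your imager could accurately report an unchanged ratio from successfully treated wells.

Grow dishes alongside the plate on the same schedule, lyse them while they are cycling, and blot for total MK2. Staining wells for total MK2 won't help, since you have to separate its forms by mobility.

You need a doublet in the DMSO lane, or the test is inconclusive. Isoforms can also give two bands, so verify that the upper one intensifies after anisomycin (30 μM, 45 minutes) and vanishes when lysate is treated with phosphatase. Then see whether SB203580 removes it while sparing the lower band.

That result confirms drug action, though some p38 activity could remain. Why the HSP27 signal persists is unresolved, and chasing it with more compound risks hitting kinases such as JNK. Stay at 2.5 μM and validate the plate with the companion blot.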